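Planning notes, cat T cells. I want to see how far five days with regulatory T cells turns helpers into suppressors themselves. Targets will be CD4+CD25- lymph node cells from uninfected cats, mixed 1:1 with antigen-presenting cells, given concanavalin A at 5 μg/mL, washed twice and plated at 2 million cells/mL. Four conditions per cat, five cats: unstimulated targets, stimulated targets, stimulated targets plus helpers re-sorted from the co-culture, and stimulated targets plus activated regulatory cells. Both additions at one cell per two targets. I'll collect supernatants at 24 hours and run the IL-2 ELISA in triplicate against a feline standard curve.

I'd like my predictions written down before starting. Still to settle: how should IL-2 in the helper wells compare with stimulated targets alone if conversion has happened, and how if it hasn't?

The ELISA measures IL-2 made minus IL-2 used over 24 hours. Unstimulated targets set the floor, stimulated targets set the reference, and the regulatory cell wells show what suppression looks like at this ratio.

Could extra cells pull IL-2 down without being converted? One cell per two targets takes the density from 2 million to at most 3 million per mL, which lymphocytes tolerate for a day, so crowding should do little. Helpers expressing CD25 will take up some IL-2. To mimic regulatory cells, though, they would have to consume heavily while making almost none. Unconverted helpers remain IL-2 producers, and concanavalin A still bound to the washed targets and presenting cells can stimulate them, so their output should offset much or all of their uptake. That leaves room for a small dip, but a fall approaching that in the regulatory wells is unlikely from cell number alone.

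I'll average the triplicates, express each condition as a percentage of that cat's stimulated targets, and compare within each of the five cats.

If conversion has happened, IL-2 in the helper wells should be clearly below stimulated targets alone, approaching the regulatory cell level if conversion is extensive and lying between the two if it is partial. If it hasn't, IL-2 should be about the same as in stimulated targets alone, or higher.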